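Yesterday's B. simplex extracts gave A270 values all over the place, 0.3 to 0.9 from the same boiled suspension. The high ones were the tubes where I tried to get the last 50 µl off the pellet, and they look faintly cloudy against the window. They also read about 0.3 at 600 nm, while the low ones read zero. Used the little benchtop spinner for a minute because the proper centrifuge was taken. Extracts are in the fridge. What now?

Spin the extracts again and reread them, as they're very probably fine. The cloudiness and the reading at 600 nm show that you carried over some pellet. DPA doesn't absorb at 600 nm, but spores and debris scatter light there and usually more strongly at 270 nm. A minute in the little spinner leaves a loose pellet that lifts easily when you chase the last drops.

Let the tubes reach room temperature, mix them, and give them 10 minutes at 13,000 g or more in the proper centrifuge. Include the clear ones so that everything is treated alike. Point the hinges outwards so you know where the pellet will be, then promptly move the supernatant to fresh tubes, leaving 50 to 100 µl behind. DPA is stable for days in the fridge, and properly boiled spores have little left to release, so the night's wait shouldn't matter.

Read at 270 and 600 nm against the liquid you boiled them in. You should see A600 below about 0.01 and the high tubes coming down to around 0.3. If you're short of volume, dilute them all by the same factor, but no more than about twofold, since the signal is already modest. Don't try to rescue yesterday's numbers by subtracting A600, because the scatter isn't the same at the two wavelengths.

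If any stay cloudy, or the centrifuge is taken again, use a 0.2 µm low-binding syringe or spin filter. Put your blank through one too, as some filters shed UV-absorbing material. If a tube is clear but still high, scan it from 240 to 340 nm. DPA has peaks near 270 and 278 nm, whereas a broad hump at 260 nm suggests nucleic acid leached from the debris. In that case, boil a fresh aliquot of the suspension.

Next time, boil about 200 µl more than you need, so that you can afford to leave the bottom of the tube alone.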